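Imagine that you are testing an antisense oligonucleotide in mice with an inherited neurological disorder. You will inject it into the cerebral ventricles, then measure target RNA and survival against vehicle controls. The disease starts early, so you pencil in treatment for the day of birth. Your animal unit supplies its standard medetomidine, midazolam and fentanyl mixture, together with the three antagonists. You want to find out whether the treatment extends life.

Survival after this anaesthetic depends steeply on a mouse's age. Below roughly 48 hours, expect to lose practically the whole litter, while at 48-72 hours pups usually tolerate it. And notice how you could be fooled. Your newborns are wriggling minutes after reversal, so when they die 12-24 hours later, you blame the disease or the oligonucleotide.

So let the anaesthetic fix your earliest date. Take the latest time the last pup could have been born and add about 54-60 hours. Settle doses and pain relief with your vet, and antagonise within 30 minutes of induction. Then keep the animals warm and keep returning, through the night, to look at breathing, colour and milk in the stomach.

We know this boundary only loosely, and your mutants may be frailer. Try a few, with untreated littermates beside them, and wait at least 24 hours before expanding. Check knockdown as a separate question. What if therapy really must begin at birth? Then obtain approval for another anaesthetic, because nothing shows that devoted nursing will save those pups.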